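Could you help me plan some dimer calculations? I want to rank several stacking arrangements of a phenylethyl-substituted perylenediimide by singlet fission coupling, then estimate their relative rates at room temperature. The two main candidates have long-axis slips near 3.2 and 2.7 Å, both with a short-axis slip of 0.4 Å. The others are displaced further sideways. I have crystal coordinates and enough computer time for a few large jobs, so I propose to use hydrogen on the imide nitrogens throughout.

Change the hydrogen caps first. At your 3.2 Å packing, replacing phenylethyl with hydrogen or methyl reduces a perylenediimide dimer's computed coupling by roughly 40%, with hardly any change in excitation energies to warn you. Ethyl brings it to within about 10%. At 2.7 Å, ethyl instead gives about a quarter less than hydrogen, and the two packings swap order when you switch caps. Rescaling will therefore not rescue a hydrogen-capped ranking.

Here is how I would spend your allocation.

1. Use hydrogen only for a coarse scan. It picks the same fastest and slowest packings as ethyl in these dimers.
2. Take the candidate most important to your conclusion and build ethyl and full-chain versions with identical slips and spacing. Point the ethyl groups as the chains point in the crystal, and prepare the monomers as you will for the final runs.
3. Calculate both couplings at one affordable level. Nonorthogonal configuration interaction works, using CASSCF(8,8) monomer states for the ground state, excited singlet, triplet, cation and anion. Mix charge-transfer configurations into both the singlet and the triplet pair.
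4. Accept the cap if the two agree to the accuracy you need. Otherwise, lengthen it and repeat.
5. Do the same for the other packings you will rank, because ethyl's match to the full chain is established only at the 3.2 Å geometry. At larger sideways slips, hydrogen and ethyl differ by about 10 meV or less, but that can halve a weak coupling.
6. For rates, also compare ΔE, the triplet-pair energy minus the singlet energy, between models. Estimate relative rates from the coupling V as V² exp(−ΔE/2kT), with kT about 0.026 eV. A rise of several hundredths of an electronvolt can cancel a nearly doubled coupling.

Rank the packings whose differences exceed the trimming error, and report the rest as unresolved.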